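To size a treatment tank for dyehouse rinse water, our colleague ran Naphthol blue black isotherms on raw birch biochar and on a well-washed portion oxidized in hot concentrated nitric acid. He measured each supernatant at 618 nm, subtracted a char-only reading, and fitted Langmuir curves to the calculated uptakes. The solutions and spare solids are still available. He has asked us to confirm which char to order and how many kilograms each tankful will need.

The order should wait, because the oxidized char's concentrations have not been shown to be valid. Nitric acid treatment can leave biochar releasing brown fragments after many washes. They appear to associate with dissolved dye, shifting its band some 35 nm to longer wavelengths. His subtraction accounts for their own absorbance but cannot restore the dye's spectrum.

A falsely low residual concentration makes the water look cleaner and the solid look more heavily loaded. Both errors favor buying too little char, and a smooth Langmuir fit excludes neither. We recommend the following work.

1. Prepare leachate from each char by shaking it without dye at the isotherm dose, pH and contact time, then centrifuging. Note any brown tint.
2. Scan the leachates, dye-only controls and supernatants across the concentration range. This is the deciding step. The blank-corrected bands must agree with the controls in position and shape, within replicate scatter.
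3. Make dye standards in solid-free leachate and compare them, after blank correction, with standards in buffer. This is a logical but unproven check, and the binding explanation is itself inferred.
4. If the band has moved, withdraw that char's removal percentages, fitted capacity and dose, and drop it from the comparison. Report the leaching and shift, and explain that this assay cannot measure its uptake. Refitting at the new peak will not do, as bound and free dye need not absorb equally. Remeasure by a separately validated method, such as chromatography with spike recovery.
5. With valid concentrations, calculate q = (C0 − Ce)V/m from the control concentration, equilibrium concentration, liquid volume and char mass. Fit q = qmax × K × Ce/(1 + K × Ce), where qmax is capacity and K is affinity.
6. Evaluate q at the target concentration. The estimated char mass is tank volume × (incoming concentration − target concentration)/q. Cubic meters, mg/L and mg/g give kilograms.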